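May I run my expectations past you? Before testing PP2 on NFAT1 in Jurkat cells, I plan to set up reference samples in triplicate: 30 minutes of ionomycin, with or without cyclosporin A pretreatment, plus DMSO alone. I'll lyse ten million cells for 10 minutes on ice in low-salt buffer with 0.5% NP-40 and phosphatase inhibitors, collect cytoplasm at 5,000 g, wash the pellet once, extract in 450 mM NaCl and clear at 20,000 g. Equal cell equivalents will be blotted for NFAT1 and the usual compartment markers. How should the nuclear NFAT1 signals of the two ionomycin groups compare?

I'll follow NFAT1 from the living cell to the lane. At rest it is heavily phosphorylated and mostly cytoplasmic. Ionomycin raises calcium, calcineurin dephosphorylates NFAT1, and much of it enters the nucleus well within 30 minutes, with no need for phorbol ester. Cyclosporin A blocks calcineurin, so NFAT1 should stay outside.

At harvest, I wonder whether it could be rephosphorylated and exported once ionomycin is removed. That would take several minutes or more in warm, drug-free buffer, so prompt, cold handling leaves little opportunity. After lysis, the ice, dilution and phosphatase inhibitors limit further changes.

Next, NP-40 releases cytoplasmic NFAT1, and 5,000 g pellets the nuclei. Could the fractions mix here? Some nuclear protein may leak, and some cytoplasm will remain after one wash. To erase the contrast, though, most nuclear NFAT1 would have to escape, or a large share of the cytoplasm would have to stay in the pellet. Ten cold minutes in 0.5% NP-40 normally lyses Jurkat cells efficiently while leaving usable nuclei, and I would roughly expect a few percent carryover after washing. That would only raise the background, and the markers would reveal gross mixing.

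Finally, could NFAT1 be discarded in the 20,000 g pellet? Salt at 450 mM releases most transcription factors of this kind from DNA, so it should be in the supernatant. Lamins and histones largely stay behind, so a weak signal from those markers would not mean that NFAT1 extraction had failed.

I expect nuclear NFAT1 to be much stronger with ionomycin alone than with cyclosporin A plus ionomycin, which should be near or below the DMSO level. The ionomycin nuclear band should be the faster-migrating, dephosphorylated form, while the cyclosporin samples should retain the slower form in the cytoplasm.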